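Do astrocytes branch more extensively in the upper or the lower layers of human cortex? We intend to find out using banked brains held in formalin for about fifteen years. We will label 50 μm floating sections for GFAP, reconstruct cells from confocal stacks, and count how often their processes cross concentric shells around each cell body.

A branch is counted only if it exists and is visibly labeled. In long-fixed human brain, some antibodies label only superficially after 72 hours. Branches running inward could then vanish, so counts would reflect staining as well as anatomy. Since additional primary rounds improve labeling in depth, a poor first stain need not disqualify a brain.

If processes fade, compare adjacent sections given one or three 72-hour incubations in fresh, normally diluted primary before the secondary. Include a no-primary control, and image surface and center at matched settings. If three rounds resolve processes better, reconstruct every layer from three-round sections.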